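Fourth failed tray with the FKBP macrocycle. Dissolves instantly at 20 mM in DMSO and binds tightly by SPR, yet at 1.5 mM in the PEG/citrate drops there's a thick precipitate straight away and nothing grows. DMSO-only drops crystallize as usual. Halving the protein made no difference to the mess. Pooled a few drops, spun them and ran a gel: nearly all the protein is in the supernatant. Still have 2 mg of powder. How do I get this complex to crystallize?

Try a different stock solvent. The precipitate is almost certainly the compound, since the protein stays in the supernatant and DMSO alone is harmless. DMSO loses its solvent power on dilution, whereas a surfactant may keep the macrocycle dissolved.

Dissolve about 0.5 mg of powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µL per 2 µL drop. This may not suit FKBP, so include ligand-free and protein-free drops, and confirm binding with an omit map.

In parallel, load the protein while it is dilute, since a tight binder needs only a slight excess. Dilute the FKBP to 20 to 50 µM and slowly mix in 1.2 to 1.5 equivalents from your DMSO stock. For 5 mL at 40 µM, that is 12 to 15 µL, or about 0.3% DMSO. Leave it overnight at 4 °C, spin, concentrate to your usual level, and spin again before setting drops. Don't add more compound afterwards. If the drops still cloud, remove the excess with a desalting column.

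Either way, set a grid around your PEG/citrate condition, with and without apo microseeds, and run a broad screen alongside it. Bound macrocycles often form crystal contacts in FKBP complexes, so the apo condition may no longer work even once the drops are clear.

If the compound crashes out before it binds, gently rotate the suspension with the protein for a day or two before spinning, since binding draws more into solution. A thermal shift against apo protein is a quick check on binding. Soaking apo crystals is the last resort, as such a large ligand may crack them. Keep the remaining powder dry, because each dilute preparation needs only about 0.25 mg.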